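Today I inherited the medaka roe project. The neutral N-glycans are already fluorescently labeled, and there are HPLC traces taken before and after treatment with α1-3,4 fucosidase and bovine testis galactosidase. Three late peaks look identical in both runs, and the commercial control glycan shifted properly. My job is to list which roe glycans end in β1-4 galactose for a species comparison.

I can't call those three negative yet. In zebrafish eggs, a Galβ1-4Gal cap resists bovine galactosidase and also shields the antenna's fucose from fucosidase. Medaka might do likewise, though these traces can't tell me, and my control never tested that bond. I'll check LC-MS for hexoses beyond three core mannoses and one galactose per antenna. Then I'll digest suspects with a β1-4-specific enzyme that I have first shown to cut a known Galβ1-4Gal glycan, or arrange methylation analysis and NMR. Meanwhile, all three stay "resistant, unresolved."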